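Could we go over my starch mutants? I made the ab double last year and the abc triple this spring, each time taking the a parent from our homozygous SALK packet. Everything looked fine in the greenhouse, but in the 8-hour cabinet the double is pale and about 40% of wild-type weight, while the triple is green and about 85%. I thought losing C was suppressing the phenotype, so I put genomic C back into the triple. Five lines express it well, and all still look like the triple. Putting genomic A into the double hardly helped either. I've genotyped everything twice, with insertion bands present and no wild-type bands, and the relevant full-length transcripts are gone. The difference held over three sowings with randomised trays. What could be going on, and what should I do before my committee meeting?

My best bet is that your double carries an extra mutation that causes the pallor, and the triple never inherited it. That would explain why neither A rescues the double nor C makes the triple sick. Your two a parents may have differed by a large rearrangement, such as a duplication, right beside the insertion, while giving identical PCR bands. SALK lines also often carry additional insertions elsewhere, or the mutation could have come through b.

Less likely, the triple carries an unrelated suppressor or the constructs don't make functional protein, but either needs two things to have gone wrong.

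Cross the double to the triple now. With a and b fixed, score about 100 F2 plants in the 8-hour cabinet and genotype C. True suppression predicts that only c homozygotes turn green, whereas a recessive background mutation gives about a quarter pale, independently of C unless linked. Also backcross the double to Col-0, since pale F2 plants that aren't ab would be telling, though a rearrangement beside a will travel with it.

Before the meeting, grow both singles, the original packet and any sibling doubles in short days, with iodine staining at dusk and dawn. Score plants individually, since pale and green classes suggest a mixed packet. Get long reads from both the double and triple if you can, as one can't vouch for the other. Look for T-DNA junctions and small variants, and plot depth over several hundred kilobases either side of a. A homozygous duplication gives about twice the genome median. Test any variant for cosegregation with pallor in the F2. Your fallback is rebuilding from independent alleles, especially of a.

Tell the committee that the difference is reproducible, that complementation doesn't support suppression by c, and that these crosses will test it.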